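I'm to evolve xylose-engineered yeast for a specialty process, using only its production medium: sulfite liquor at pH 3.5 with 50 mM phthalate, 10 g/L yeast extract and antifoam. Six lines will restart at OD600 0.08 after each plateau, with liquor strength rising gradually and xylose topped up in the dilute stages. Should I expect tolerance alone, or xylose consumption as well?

The obvious worry is that acetate consumption will raise the pH and soften the selection, but the phthalate is there to resist that.

What gives me more pause is using a process recipe for every passage. Such recipes are often pared down, and cells can run short of supporting nutrients with fuel still available. This yeast takes hexoses, then acetate, then xylose. On urea and minerals it can stall before the last course, so that passaging probably favours mere survivors.

But that requires a lean medium, and mine already contains 10 g/L yeast extract, just what I would have added to carry cultures into the xylose phase. Nor will the winners face a poorer recipe afterwards.

So I can reasonably expect tolerance together with xylose use, though not in every isolate. I'll run all six lines in production medium as written, and choose by residual xylose and final biomass.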